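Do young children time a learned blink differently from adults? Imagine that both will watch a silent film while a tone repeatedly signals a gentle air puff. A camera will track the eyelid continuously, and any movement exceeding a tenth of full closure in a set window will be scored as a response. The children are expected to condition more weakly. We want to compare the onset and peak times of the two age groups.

Most people would average the detected latencies in each group. To see what that assumes, consider what gets detected. In mice, this threshold appears to admit small random movements, although the support is anecdotal and its relevance to people has to be tested.

Suppose a fraction f of detections are random, with mean latency R, and the rest are learned, with mean latency L. Then:

Observed mean = (1 − f)L + fR.

Groups with identical L can therefore differ in observed mean if f differs and R is unlike L. It is plausible, but only a conjecture, that weaker learners have a larger f.

If the random movements are small, comparing responses of equal size should reduce their influence. So first plot amplitude against latency for each group. Next, fit onset and peak latency separately, allowing for repeated trials within each person:

Latency = intercept + b × group.

Latency = intercept + b′ × group + c × trial amplitude.

Check that b′ matches the difference among large, similarly sized responses. This approach is workable, without being demonstrably the best.

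Now suppose instead that small movements are immature learned blinks. Adjustment could then remove a real age difference. Either account could make b′ smaller than b, so choosing between them requires an estimate of f.

Random movements need no cue. Run the detector on stretches without tones or puffs, preserving its threshold, window length and stability requirement. Baselines already screened for stillness would give too low a count. For each group:

f ≈ stimulus-free detection rate ÷ cued detection rate.

If f is large, try refitting with a stricter threshold. Success isn't assured, so check that uncued detections fall while enough children's responses survive.

When b and b′ agree, retain the ordinary analysis. When they differ but f is small, keep b. When f is greater in children and adjustment shrinks the gap, lead with b′ and give b beside it.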